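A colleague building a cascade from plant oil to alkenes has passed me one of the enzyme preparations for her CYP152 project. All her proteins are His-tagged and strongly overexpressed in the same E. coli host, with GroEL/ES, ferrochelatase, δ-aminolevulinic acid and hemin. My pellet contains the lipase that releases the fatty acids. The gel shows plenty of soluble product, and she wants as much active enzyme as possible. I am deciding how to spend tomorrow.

An overnight incubation of lysate with hemin is worthwhile when an overexpressed CYP152 has outrun its heme supply, which can happen even in supplemented cultures. My protein, though, is the lipase. It uses no heme, so it has no vacant heme site to fill, whatever went into the medium. I will lyse and clarify the cells, go directly to Ni-NTA, and desalt tomorrow as usual. Then I will check purity on a gel and measure ester hydrolysis so that she knows how much activity she is getting.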